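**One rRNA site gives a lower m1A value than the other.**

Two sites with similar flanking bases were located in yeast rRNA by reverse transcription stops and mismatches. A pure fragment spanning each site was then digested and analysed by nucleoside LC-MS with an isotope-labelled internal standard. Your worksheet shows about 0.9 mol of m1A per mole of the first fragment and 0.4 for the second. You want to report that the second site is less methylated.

Report the difference as measured. A lower value is ambiguous when it comes from stops and mismatches, because reverse transcriptase can silently bypass m1A more often at one site, even where the flanks are alike. Here sequencing only located the sites. The amounts came from LC-MS of separate fragments, so bypass cannot have affected them.

The usual calculation, m1A/A multiplied by the adenosines in each fragment, gives occupancy directly. State approximately 90% and 40%, with measurement error of roughly 10%. The gap comfortably exceeds that error, and no further calibration is needed.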